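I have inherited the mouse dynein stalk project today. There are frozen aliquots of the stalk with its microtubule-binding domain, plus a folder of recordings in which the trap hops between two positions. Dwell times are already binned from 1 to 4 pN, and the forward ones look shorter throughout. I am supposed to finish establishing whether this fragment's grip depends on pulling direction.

I notice that the bins match final force, but every bond was yanked there. That can produce asymmetry which vanishes under gentle loading, though the mechanism is unproven. Trimming early releases would leave any altered bonds in my data. I'll thaw the same batch, fix the trap at 0.025 pN/nm and sweep the stage at 225 nm/s, keeping attachments that start unloaded. Measured loading rate times rupture-force density, divided by surviving fraction, gives each direction's release rate. If those curves disagree with the hops, I'll call the asymmetry protocol dependent.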